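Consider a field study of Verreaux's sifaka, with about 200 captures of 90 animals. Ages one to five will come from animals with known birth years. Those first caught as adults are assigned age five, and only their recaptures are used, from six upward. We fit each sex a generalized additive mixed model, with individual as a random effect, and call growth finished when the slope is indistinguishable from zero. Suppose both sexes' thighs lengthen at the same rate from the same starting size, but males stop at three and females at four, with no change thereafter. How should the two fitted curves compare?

We first ask which animals determine each part of the curves. All the growth, and the divergence between the sexes, happens by age four, where our measurements come from animals with known birth years. The animals with assigned ages contribute only from six onward.

We might worry that some of these are much older than we think, so that an animal entered as six is really twelve. For that error to bend a curve, thigh length would have to change between those ages. Here it stays constant after three in males and four in females, so a wrong age simply slides a point along a horizontal line. These animals still give us valid information about adult length, and the random effect accounts for measuring them repeatedly. We can keep them in.

The comparison then follows from rate and duration. With the same starting size and growth rate, the sexes have equal thigh lengths at three. Females then add another year of growth. Our smoothers will round off the corners, so the estimated stopping ages will be approximate.

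We should therefore see the two curves rise together until about three, when the male curve levels off, while the female curve climbs until about four. Thereafter they run flat and parallel, with the female plateau higher by about one year's growth. Females end up with longer thighs because they grow for longer.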